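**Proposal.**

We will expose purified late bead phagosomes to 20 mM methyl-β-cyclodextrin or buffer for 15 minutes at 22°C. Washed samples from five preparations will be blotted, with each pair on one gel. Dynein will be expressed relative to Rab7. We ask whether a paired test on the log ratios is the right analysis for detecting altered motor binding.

**Review.** Gel-to-gel variation is the obvious concern, but running each pair together deals with it. I am more troubled that the normaliser undergoes the treatment too. When two signals decline unequally, their quotient changes even if the quantity of interest doesn't, as when uneven fading at a calcium dye's two wavelengths mimics a calcium change. If Rab7 declines more than dynein, your test could certify increased binding that never occurred.

Extraction can release about half of Rab7 and flotillin while dynein merely loses its clustering. The ratio then doubles, and transport may fail despite a full complement of motors. Because laboratories disagree on this, establish it in your material. Load equal beads, judged by optical density at 600 nm against a standard curve, stay within the linear range, and apply the paired test to dynein and Rab7 separately.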